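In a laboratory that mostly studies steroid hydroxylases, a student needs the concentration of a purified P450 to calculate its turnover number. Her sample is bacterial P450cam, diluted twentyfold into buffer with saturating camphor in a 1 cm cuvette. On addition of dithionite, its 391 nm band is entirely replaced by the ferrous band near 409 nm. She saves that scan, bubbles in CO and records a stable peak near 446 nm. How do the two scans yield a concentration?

Use the standard CO difference calculation. Subtracting the reduced scan cancels everything that CO leaves unchanged, so Beer's law gives ΔA450 − ΔA490 = 0.091 × f × c, where c is the cuvette concentration in µM and f is the fraction converted.

With CYP11B1, dithionite leaves some enzyme ferric despite saturating substrate, making f less than one and calling for Cymal-5 or a ferric reading at 393 nm. Here the ferric band disappeared, so all the enzyme can bind CO and f is effectively one. Therefore, stock µM = 20 × (ΔA450 − ΔA490) / 0.091.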